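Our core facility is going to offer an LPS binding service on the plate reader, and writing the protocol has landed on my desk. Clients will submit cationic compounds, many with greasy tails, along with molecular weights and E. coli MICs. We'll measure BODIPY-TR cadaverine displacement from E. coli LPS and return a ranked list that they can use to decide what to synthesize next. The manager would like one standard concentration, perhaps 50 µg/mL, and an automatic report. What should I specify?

The dose rule matters most. Monocationic α-hydrazido acid amphiphiles brighten the probe up to about their MIC, then lose signal, even below their critical micelle concentration. Analogues lose different amounts, so a single high dose could send a client after the wrong compound. I can't predict which other chemistries will do this, so I'll build the check into every submission.

For the layout, each compound gets six twofold doses from one eighth to four times its MIC, with and without LPS. An MIC of 4 µg/mL means 0.5 to 16 µg/mL. Every plate also gets LPS plus probe as the baseline, F0, and the same with 60 µg/mL colistin as Fref. Colistin only sets the scale, so I won't let a good reference approve a client's dose range.

At the bench, staff will make 20 µg/mL LPS and 4 µg/mL probe solutions in PBS with 1 mM EDTA and mix them into 50 mM Tris, pH 7.4. They'll stir for 2 hours at 37 °C, add compound, stir for 30 minutes more, and read with excitation at 580 nm and emission at 620 nm. The spreadsheet will convert each LPS reading, F, to 100 × (F − F0)/(Fref − F0).

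Someone must then look at each pair of curves. A rise or plateau with a flat LPS-free row passes in full. A drop seen only with LPS restricts us to doses below the peak. A drop in both rows means repeating at lower doses or recommending another binding assay.

For clients with too little sample, our first attempt will be one eighth, one quarter, one half and one times the MIC, with the same inspection.

The report must never label the highest reading as saturation by default. I'll have it display every point, exclude falling ones from fits, convert doses to molar units, and rank compounds at a shared concentration on their rising curves.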